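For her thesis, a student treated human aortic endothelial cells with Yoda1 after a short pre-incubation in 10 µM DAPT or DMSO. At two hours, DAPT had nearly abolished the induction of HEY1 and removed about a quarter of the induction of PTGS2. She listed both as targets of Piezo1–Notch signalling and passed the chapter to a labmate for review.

The two genes lost very different shares of their response. DAPT can weaken Yoda1-driven calcium influx by something like 30%, which would struggle to account for HEY1 but could explain the whole change in PTGS2. That figure is tentative and applies to simultaneous addition, so pre-incubation needs its own check.

Run fura-2 wells on the same dosing schedule. For each condition, take the area of the 340/380 trace above baseline over one fixed interval, including the sustained phase, and remove the area of its control without Yoda1. Then compute the loss as 1 − (area with DAPT / area with DMSO).

Next, inhibit ADAM10 with 5 µM GI254023X, confirming that Notch1 cleavage falls while influx holds steady. Keep PTGS2 as a pathway candidate if its induction drops too, and use NOTCH1 knockdown with another calcium check to tie it to Notch1. For now, the chapter should say that DAPT modestly reduced PTGS2 induction and that diminished calcium entry could be responsible.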